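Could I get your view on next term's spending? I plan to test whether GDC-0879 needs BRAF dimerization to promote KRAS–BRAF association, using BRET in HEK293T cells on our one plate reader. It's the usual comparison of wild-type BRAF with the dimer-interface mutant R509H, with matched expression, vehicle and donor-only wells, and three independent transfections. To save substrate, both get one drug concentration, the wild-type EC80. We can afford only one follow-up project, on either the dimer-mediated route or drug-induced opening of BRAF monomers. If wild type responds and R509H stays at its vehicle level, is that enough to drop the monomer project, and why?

Dropping the monomer project would mean reading a flat R509H signal as drug-bound monomers failing to associate with KRAS. That requires the mutant to be present, able to report association and occupied by drug. Matched expression covers the first, while donor-only wells and three transfections deal with background and reproducibility. R509H lies in the kinase domain, away from the RAS-binding domain, so outright loss of KRAS binding is unlikely. Occupancy is the part nothing here establishes.

GDC-0879 favours the active-like, αC-in kinase conformation, which dimerization also stabilizes. If drug binding promotes dimerization, thermodynamic coupling means dimerization also promotes drug binding. The wild-type EC80 may therefore reflect help from a partner that R509H lacks. The mutant could remain closed and ATP-bound at that concentration, yet open and bind KRAS perfectly well as a monomer at a higher one. I would then be discarding a real mechanism because I had underdosed it.

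Would the shift need to be implausibly large? For a simple binding curve, the EC80 is four times the EC50. A tenfold loss of potency leaves about 29% of the maximal response, and a thirtyfold loss leaves about 12%, which could disappear into the noise of a modest BRET window. I don't know the actual shift, but I can't exclude one that size, and more replicates at the same dose would not reveal the mutant's maximum.

So this result would not be enough: the risk of mistaking weaker binding for a dimer requirement is too large to stake the only follow-up on. I'd spend a little more substrate titrating both constructs to the highest soluble, nontoxic concentration, ideally at least a hundred times the wild-type EC50. A shifted mutant response would keep the monomer project in contention, although residual dimerization could contribute. If R509H stays flat, I'd confirm that the drug binds it in cells, for example by thermal shift, and only then fund the dimer route.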